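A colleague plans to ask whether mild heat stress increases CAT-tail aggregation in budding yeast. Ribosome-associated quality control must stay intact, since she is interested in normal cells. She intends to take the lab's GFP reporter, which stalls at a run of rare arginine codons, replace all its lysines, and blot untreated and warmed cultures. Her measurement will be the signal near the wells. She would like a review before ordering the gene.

The construct may leave her nothing to measure. In wild-type yeast, lysine-free GFP stalled at rare arginine codons gains tails but shows no aggregates in plain extracts.

I would order a different design: three N-terminal HA copies, a Protein A ZZ domain, a self-cleaving hammerhead ribozyme and in-frame GFP, with no intervening stop codon. Every ZZ lysine should become arginine, using yeast-preferred codons, and the junctions must be lysine-free. This gives an aggregate-like smear, although the evidence is limited and rests on gel migration. She should copy it whole. Nobody knows whether the protein, stall trigger or tag number explains the difference, so swapping only the protein is not established to work.

She should clear lysates gently, since aggregates pellet at 16,000 g, then boil in SDS and blot up to the wells. The pilot needs lysine-containing and early-stop versions in wild-type and rqc2Δ cells, plus an ordinary reporter in ltn1Δ cells to check detection.

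I would approve the heat experiment once her reporter gives a smear near the wells that disappears without RQC2.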